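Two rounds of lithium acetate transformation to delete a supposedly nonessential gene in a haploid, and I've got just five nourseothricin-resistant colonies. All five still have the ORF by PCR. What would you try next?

I'd delete one copy in a diploid and dissect tetrads. Your five are probably misintegrations, but the gene could be essential in your background.

1. Run junction PCRs on the five, with the parent as a control. No junctions suggests misintegration, while correct junctions plus the ORF suggest a duplication or mixed colony, so restreak and retest.
2. Remake the cassette with 300 to 500 bp flanks, especially if the strain carries another MX marker that could be swapped.
3. Transform with at least 1 µg, and recover for four hours in YPD before plating on 100 µg/ml nourseothricin.
4. Dissect a verified heterozygote and allow a week for slow growers. Two viable, drug-sensitive spores per tetrad indicates lethality under those conditions. Before calling the gene essential, try dissecting onto synthetic complete and YPD at 25°C and cooler, since the occasional deletion dies on rich medium but grows on synthetic. If neither works, use a covering URA3 plasmid or a degron.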